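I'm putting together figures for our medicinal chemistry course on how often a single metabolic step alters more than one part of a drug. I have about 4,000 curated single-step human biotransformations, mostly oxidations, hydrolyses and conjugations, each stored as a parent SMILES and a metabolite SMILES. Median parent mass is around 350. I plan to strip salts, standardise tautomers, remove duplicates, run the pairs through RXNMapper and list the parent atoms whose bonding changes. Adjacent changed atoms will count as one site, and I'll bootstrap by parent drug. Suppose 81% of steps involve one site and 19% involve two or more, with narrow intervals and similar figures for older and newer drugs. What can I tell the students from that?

Your pairs contain a parent and a metabolite, and your count depends on tracing each atom from one to the other. Salts, tautomers and duplicates could distort that count, but your cleaning addresses them. Drugs of around 350 daltons are a comfortable size for the mapper, and bootstrapping by parent sensibly handles drugs with many metabolites.

What concerns me is the missing material. RXNMapper learned from synthetic reactions, where the product's atoms are generally supplied by something written on the left. Your oxidations gain oxygen, your hydrolyses consume water, and your conjugations acquire whole groups, yet none of those donors appears in the input.

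Consider a hydroxylation of a drug that already contains oxygen. The mapper may match the new oxygen to an existing one elsewhere in the parent. Your script would then see a bond broken in one place and formed in another, and report two sites for a single change. A glucuronide offers many more carbons and oxygens to mismatch. Merging adjacent atoms would not repair errors that far apart.

Narrow intervals cannot reassure you here, because each resample carries the same mapping errors. Older and newer drugs would also agree, since both lack their donors. Some steps really do alter separated positions, as when oxidation forms a quinone imine, but your procedure cannot distinguish those from mistakes.

I would therefore not yet tell the students that one step in five changes several sites. Add the appropriate oxygen, water or conjugate donor to each reaction and remap, counting each departing fragment only at its cleavage point. Then inspect about a hundred randomly chosen multisite calls by hand before making the figure. For now, you can say that most recorded steps appear to act at one site. I am fairly confident of that, and I expect the 19% to shrink, although I cannot say how far.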